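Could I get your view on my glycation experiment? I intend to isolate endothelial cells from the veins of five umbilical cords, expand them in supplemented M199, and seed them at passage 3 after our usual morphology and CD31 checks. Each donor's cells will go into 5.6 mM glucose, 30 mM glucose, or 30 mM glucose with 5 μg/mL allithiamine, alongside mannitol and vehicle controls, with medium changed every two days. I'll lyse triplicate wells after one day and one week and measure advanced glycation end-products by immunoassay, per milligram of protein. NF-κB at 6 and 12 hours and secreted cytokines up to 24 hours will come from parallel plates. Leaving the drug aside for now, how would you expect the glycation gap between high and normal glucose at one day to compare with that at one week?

Advanced glycation end-products build up in stages. Glucose attaches to protein amino groups, rearranges into Amadori products over hours to days, and yields end-products over days to weeks. Inside cells there is a quicker route through methylglyoxal and other dicarbonyls formed during glucose metabolism. Endothelial cells take up glucose without needing insulin, so 30 mM should feed both routes, but the adducts still need time to rise above the background already present.

After one day, then, much of the protein you lyse will predate the treatment, and I'd expect only a small increase, perhaps within assay scatter. After a week, with glucose replenished every two days, most of the protein will have spent its life under the assigned condition. Turnover and cell division will limit accumulation, so I wouldn't expect seven times the effect.

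I do wonder whether leukocytes or other cells carried over from the cord could contribute, particularly to your cytokine and NF-κB readings. They would have to persist in appreciable numbers, though. Most blood cells wash away with medium changes, and adherent monocytes barely divide, so they are heavily diluted by passage 3. Smooth muscle cells or fibroblasts can expand, but your morphology and CD31 checks would reveal a substantial population. Each donor's preparation also supplies every condition, and a trace of other cells would add very little to a measurement per milligram of total protein. I'm comfortable treating the response as endothelial.

So I'd expect little or no gap at one day and a clearly larger one at one week, with more glycation in 30 mM glucose. Mannitol should stay near the 5.6 mM value, since it matches the osmotic load without being a reducing sugar. The size will vary among cords, so average the triplicates and compare the two gaps within each of your five donors.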